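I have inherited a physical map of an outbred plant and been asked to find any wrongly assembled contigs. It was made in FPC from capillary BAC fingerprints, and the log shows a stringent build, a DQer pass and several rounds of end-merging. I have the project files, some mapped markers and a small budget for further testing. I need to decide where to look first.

The weak merges tempt me, but strongly supported false joins can predate them, survive the DQer, and mostly withstand even 1e-60. I will therefore rank contigs by questionable (Q) clones divided by total clones, starting above roughly 20% and discounting tiny contigs with one Q. Independent anchors must decide what gets split: at least two clones on each of two chromosomes confirm a chimera. Because the evidence is slim and labs disagree, I will also test random low-Q contigs and broaden my search if they fail comparably often.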